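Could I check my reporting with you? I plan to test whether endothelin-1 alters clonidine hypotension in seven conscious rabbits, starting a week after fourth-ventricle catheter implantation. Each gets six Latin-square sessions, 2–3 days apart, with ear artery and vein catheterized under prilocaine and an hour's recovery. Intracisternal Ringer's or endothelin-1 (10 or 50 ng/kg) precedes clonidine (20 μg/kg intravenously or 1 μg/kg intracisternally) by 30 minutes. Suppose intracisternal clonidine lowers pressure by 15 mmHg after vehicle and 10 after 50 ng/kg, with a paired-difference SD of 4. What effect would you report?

Your comparison is within rabbits, so the main thing I'd consider is whether an animal changes over six sessions. Repeated ear catheterization and dosing could affect its health or resting pressure and heart rate. To manufacture your result, though, that drift would have to alter the clonidine response by about 5 mmHg and consistently line up with endothelin treatment. The Latin square spreads treatments across sessions, with only a slight imbalance from the seventh rabbit, and each response has its own baseline. These are also minor procedures under local anaesthesia. Drift should mostly add scatter, which your SD already includes.

Carryover is similarly unlikely to matter. Two to three days is ample for single clonidine doses to wear off, and although endothelin binds tightly, effects of such small doses are unlikely to last that long. Showing resting values by session and immediately before clonidine will let readers see how comparable the starting conditions were.

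The mean paired difference is 5 mmHg, with a standard error of 4/√7, or 1.51 mmHg. With six degrees of freedom, the 95% confidence interval is 5 ± 3.7 mmHg.

I would report that intracisternal endothelin-1 at 50 ng/kg attenuated the hypotensive response to intracisternal clonidine from 15 to 10 mmHg, a reduction of 5 mmHg or about one third (95% CI 1.3 to 8.7 mmHg; paired t(6) = 3.31, unadjusted P ≈ 0.016; n = 7). Report the lower dose and intravenous clonidine comparisons separately.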